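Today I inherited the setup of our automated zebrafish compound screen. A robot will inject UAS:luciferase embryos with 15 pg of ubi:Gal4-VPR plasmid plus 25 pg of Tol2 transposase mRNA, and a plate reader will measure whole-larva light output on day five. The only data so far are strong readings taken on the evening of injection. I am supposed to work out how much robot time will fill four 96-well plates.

The ubiquitin promoter combined with transposase is what catches my eye, because it means Gal4-VPR will persist throughout the body. At this dose I should expect nearly empty plates by day five, however strong the first readings are. Running the robot longer would probably just collect rare larvae with little driver, and the reader could mistake dying fish for compound hits.

I will propose QF-VPR with QUAS:luciferase. Early activation is similar, but most embryos tolerate it, which points to Gal4's DNA-binding domain as the trouble.

Dose limits may differ on our rig, so I will have the robot deliver 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition across three clutches. Transposase alone and a frameshifted driver with transposase will separate injection damage from protein toxicity. I will score normal, deformed and dead larvae by eye through day five, then read luminescence.

The injection count will be 384 divided by the healthy, luminescent fraction, plus a margin. Only then can I estimate robot time.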